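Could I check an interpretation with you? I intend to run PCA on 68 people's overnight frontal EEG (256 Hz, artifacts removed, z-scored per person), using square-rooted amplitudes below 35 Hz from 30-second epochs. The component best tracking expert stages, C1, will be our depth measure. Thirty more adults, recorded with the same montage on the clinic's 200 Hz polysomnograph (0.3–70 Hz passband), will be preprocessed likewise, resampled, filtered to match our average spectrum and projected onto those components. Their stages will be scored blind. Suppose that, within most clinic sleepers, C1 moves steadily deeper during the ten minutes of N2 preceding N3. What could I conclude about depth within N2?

The obvious reading is that N2 is graded, with sleepers moving progressively towards N3 while the scorer's label stays the same.

Could the clinic's machine produce that pattern? It has its own frequency response and noise floor, and matching average spectra won't remove every difference. But its filtering is the same at minute one and minute ten, so leftover differences would mainly shift or rescale C1, and steady noise would tend to flatten the trend. To create a ramp, the instrument would have to change specifically before N3, in person after person. Its passband also covers the slow waves and spindles that matter here, and each sleeper is being compared with themselves.

So the first reading holds. On your EEG measure, sleep deepens gradually within the N2 that leads into N3, and a single stage label hides that progression. Seeing this with fixed components, new sleepers, another recorder and blind scoring is good evidence that C1 captures a general feature of the descent into deep sleep.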